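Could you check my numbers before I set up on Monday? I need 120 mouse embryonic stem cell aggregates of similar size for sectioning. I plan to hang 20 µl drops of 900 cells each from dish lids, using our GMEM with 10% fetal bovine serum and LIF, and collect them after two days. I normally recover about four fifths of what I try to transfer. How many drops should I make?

Budget for one aggregate per drop. That expectation fails in serum-free N2B27, where a drop of this many cells typically produces several of unequal size. Your medium contains serum and LIF, so the cells should gather into a single body, and the ordinary calculation applies.

Divide the number you need by your recovery: 120 / 0.8 = 150 drops. Add a spare lid in case some run together. Keep the suspension mixed while dispensing so that sizes stay similar, glance at the drops on Wednesday, and collect as you normally would.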